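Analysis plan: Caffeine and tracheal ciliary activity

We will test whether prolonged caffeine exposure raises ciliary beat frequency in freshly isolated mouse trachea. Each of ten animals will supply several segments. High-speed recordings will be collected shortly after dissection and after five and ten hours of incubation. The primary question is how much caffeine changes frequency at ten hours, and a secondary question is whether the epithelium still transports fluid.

The natural first analysis is a paired test of final against initial frequency. We will not use it, because glucose-fed tissue gains about a third unaided, which would pass for stimulation. Omitting glucose would merely substitute a decline.

All segments will be dissected and maintained in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and held at 37.5 °C without CO₂. This supports twelve hours of beating with no added calcium, magnesium or buffer. Any follow-up on calcium entry will require added calcium.

For each mouse, the effect will be caffeine frequency minus vehicle frequency at the same hour. We will report the mean ten-hour difference and its 95% confidence interval, with the mouse as the unit.

Because normal frequency can coexist with failed transport, we will also report beating cells per field and bead directionality, defined as net displacement over path length.

The bath is only lightly validated. A preliminary ten-hour run against L-15 with 10% fetal bovine serum will establish our own drift and check flow, viability and pH.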